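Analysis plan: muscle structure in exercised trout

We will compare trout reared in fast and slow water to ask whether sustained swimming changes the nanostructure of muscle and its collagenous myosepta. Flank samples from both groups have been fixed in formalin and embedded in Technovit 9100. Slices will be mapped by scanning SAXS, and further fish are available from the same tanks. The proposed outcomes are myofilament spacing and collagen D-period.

Native fitting windows will not be applied to the blocks. This embedding can eliminate peaks from mechanically strong collagen while retaining the delicate lattice's peaks at roughly 1.4 times native q. That expectation has only slender support, from bovine tissue. A pilot at our working thickness will therefore include unprocessed trout, tissue withdrawn just before embedding, and embedded tissue.

For muscle, starting positions will be the unprocessed trout (1,0) and (1,1) positions divided by 0.7. After refinement on summed equatorial sectors, each pixel will receive two Gaussians plus background, with wide position and width limits. Acceptance requires a position ratio near √3 and scattering perpendicular to the fibres. Groups will be compared on d = 2π/q, described as a processed spacing.

For collagen, summed myoseptal meridians must first show orders at q = 2πn/D, with D approximately 64–67 nm. If they do, we will fit orders five and six. If they do not, this outcome will move to formalin-only samples. Absent peaks will not be attributed to exercise or collagen depletion.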